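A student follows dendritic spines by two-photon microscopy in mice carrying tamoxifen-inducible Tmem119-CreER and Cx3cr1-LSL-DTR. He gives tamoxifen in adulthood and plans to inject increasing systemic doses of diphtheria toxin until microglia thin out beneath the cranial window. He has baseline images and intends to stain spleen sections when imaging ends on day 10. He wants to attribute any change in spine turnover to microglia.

Start by checking both driver genes across adult organs, and collect every tissue where they are active together.

Question 1. Which organ must he add, even with inducible Cre?

He must add lung. Its interstitial macrophages express Tmem119 and Cx3cr1 in adulthood, so tamoxifen may switch on the receptor there too. Neither the cranial window nor the spleen would show this.

Question 2. How should he choose doses and harvests?

He should try 0, 50, 150 and 500 ng per mouse, include toxin-treated receptor-negative littermates, and sample brain and lung on days 1, 3, 7 and 10. Interstitial and alveolar macrophages need separate counts. With constitutive Cre, about a tenth of a microglia-reducing dose clears the interstitial cells within a day, and they return in roughly a week. His pilot must establish whether the inducible line behaves similarly.

Question 3. What if every dose that reduces microglia also affects lung?

He should also image mice given a dose confirmed to deplete the lung cells while sparing microglia. Spine changes there would argue against microglial loss as the only cause.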